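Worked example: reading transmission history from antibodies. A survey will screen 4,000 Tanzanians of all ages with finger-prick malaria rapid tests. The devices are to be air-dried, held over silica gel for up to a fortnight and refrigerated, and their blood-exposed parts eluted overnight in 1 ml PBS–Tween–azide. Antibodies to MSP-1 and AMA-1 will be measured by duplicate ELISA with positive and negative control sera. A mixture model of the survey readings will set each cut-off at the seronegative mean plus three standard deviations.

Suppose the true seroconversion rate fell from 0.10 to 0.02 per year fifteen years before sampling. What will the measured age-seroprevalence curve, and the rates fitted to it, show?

People under fifteen have experienced only the lower rate, while older people also carry exposure from the earlier period. Ignoring antibody loss, seroprevalence is one minus the exponential of minus the accumulated rate.

Rapid tests might yield less antibody than filter-paper spots. However, roughly 5 µl of blood in 1 ml corresponds to a plasma dilution near 1:400, so even partial recovery leaves a workable ELISA concentration, and dried IgG tolerates this storage. A proportional loss lowers both positive and negative readings, and the cut-off comes from those same eluates. Some weak positives may be missed, but erasing a fivefold change would require severe or strongly age-dependent loss.

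Seroreversion will soften the contrast, although responses to these antigens generally persist for years, particularly after repeated infection.

The curve should therefore rise slowly to roughly 10% at age five and 26% at fifteen, then steepen to about 55% at twenty and 83% at thirty, with waning lowering these figures somewhat. A two-rate catalytic model allowing reversion should recover approximately 0.02 recently and 0.10 previously, with a change around fifteen years ago and the earlier rate less precisely estimated. A single-rate fit would give a poorly fitting intermediate value.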